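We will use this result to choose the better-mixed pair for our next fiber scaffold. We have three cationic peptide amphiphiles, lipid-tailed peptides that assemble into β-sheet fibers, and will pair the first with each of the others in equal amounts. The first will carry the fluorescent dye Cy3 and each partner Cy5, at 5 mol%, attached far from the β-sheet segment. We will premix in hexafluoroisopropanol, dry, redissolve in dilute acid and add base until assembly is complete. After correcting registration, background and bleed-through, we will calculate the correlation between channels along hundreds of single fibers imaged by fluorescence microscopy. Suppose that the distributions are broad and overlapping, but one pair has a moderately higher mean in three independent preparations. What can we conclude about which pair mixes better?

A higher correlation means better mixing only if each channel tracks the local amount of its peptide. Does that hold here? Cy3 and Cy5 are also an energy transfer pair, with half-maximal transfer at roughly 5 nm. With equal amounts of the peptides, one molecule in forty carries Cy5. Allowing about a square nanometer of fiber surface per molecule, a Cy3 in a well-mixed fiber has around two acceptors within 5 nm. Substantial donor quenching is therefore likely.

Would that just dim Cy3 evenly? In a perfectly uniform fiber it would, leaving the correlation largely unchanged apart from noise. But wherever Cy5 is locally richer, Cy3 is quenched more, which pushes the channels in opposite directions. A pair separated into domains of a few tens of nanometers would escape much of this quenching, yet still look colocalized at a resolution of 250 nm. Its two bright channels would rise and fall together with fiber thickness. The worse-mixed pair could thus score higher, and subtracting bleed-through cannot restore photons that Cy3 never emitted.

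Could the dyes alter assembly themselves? They are bulky and can stack, and although only one molecule in twenty is labeled, those molecules supply the entire signal. Attaching Cy5 to two different partners might change their preferred neighbors by different amounts. Correcting for quenching would leave that untouched, because the molecules would really be arranged differently.

How much this matters is beyond what I can derive. Limited experimental evidence suggests that swapping the dyes can move the mean and reshape the distribution, even when the labels are sparse and remote from the β-sheet segment. Why remains unproven. Preparing each pair with reversed labels would show whether the shift rivals the gap between pairs, whereas more repeats would not.

I am fairly sure the higher mean cannot identify the better-mixed pair. I would decide without dyes, which also avoids energy transfer, by following each monomer's hydrogen/deuterium exchange with mass spectrometry. Well-mixed partners should converge toward similar kinetics relative to their pure fibers. Before committing, I would check that nonadditive circular dichroism supports the same order.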